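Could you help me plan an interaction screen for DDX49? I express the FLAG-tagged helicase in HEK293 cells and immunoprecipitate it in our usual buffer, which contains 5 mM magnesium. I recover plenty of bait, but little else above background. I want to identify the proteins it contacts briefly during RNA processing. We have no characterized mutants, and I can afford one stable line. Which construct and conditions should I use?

Make the line with full-length wild-type DDX49, and try stalling its complexes at lysis. Magnesium permits ATP turnover and release, so chelating it may preserve them. A borrowed motif II E→Q trap can weaken partner binding even while clamping RNA.

Lyse in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, adding neither magnesium nor ATP. Using beads that tolerate the reductant, bind for one hour at 4°C and wash three times in that buffer.

Pilot this alongside two alternatives: 5 mM magnesium acetate replacing EDTA, and magnesium plus ATP or AMP-PNP. Include untagged cells and compare bait-specific bands by silver staining. The pilot matters because evidence for chelation covers few helicases, and EDTA disrupts metal-dependent assemblies such as ribosomes.

Submit samples both with and without nucleotide for mass spectrometry, since it recruits some partners and displaces others. Confirm hits through reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified DDX49.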